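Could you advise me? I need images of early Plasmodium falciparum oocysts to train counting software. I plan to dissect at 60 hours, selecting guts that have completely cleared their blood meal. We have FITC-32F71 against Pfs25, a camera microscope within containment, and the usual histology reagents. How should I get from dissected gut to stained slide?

Most people would worry about background from blood, but your guts will be empty of it.

I would think instead about what happens to the target before the probe arrives, since an earlier treatment can leave a binding site unusable. Lipids spotted on a membrane, for instance, can lose their protein binding if a blocking coat goes on first, possibly because it covers them. A routine fixative could similarly hide your parasites, and your software would be taught that infected guts are negative.

Avoid paraformaldehyde, even briefly. Clone 32F71 apparently doesn't recognise ookinetes fixed in it, probably because the epitope changes, and oocysts can't be presumed safe. Uninfected controls won't reveal the loss. Stain intact, unfixed guts in PBS without detergent, titrating the antibody and trying 30 minutes at room temperature first. Wash, mount and promptly photograph the green-rimmed bodies on the basal surface.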